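Match the reporter before comparing vectors

When testing an expression vector against the kit control pmaxGFP, it is unsafe to blame a lower percent positive on the vector or DNA delivery. Even closely related GFPs can give different readings. In transiently transfected mammalian cells, replacing the kit reporter with its relative TurboGFP lowers both brightness and percent positive by flow cytometry.

Clone the identical reporter insert into both backbones. Transfect them side by side, including original pmaxGFP and a nonfluorescent plasmid. A workable starting point for a six-well dish at 50 to 80% confluence is 2 μg DNA and 2 to 5 μg PEI in 250 μl serum-free DMEM per well. After 15 minutes at room temperature, remove the culture medium, add the complexes dropwise, then add 2 ml complete medium. At 48 hours, gate on intact cells, set the threshold against the nonfluorescent control, and record percent positive and mean intensity of positives.

With matched inserts, a vector that trails pmaxGFP can prove about equal to the kit backbone. Real vector differences also occur, so investigate any remaining gap by testing the promoter and intron first. CMV with a chimeric intron gives roughly twice the brightness and percent positive of a vector driven by the human EF1A promoter.

Percent positive counts cells above an autofluorescence threshold, so it misses dim expressers and does not directly measure DNA uptake. The kit GFP probably lifts more cells over that threshold by giving more detected signal per cell. Stable aggregates and a better fit to the emission filter are possible reasons. An identical insert controls for the reporter whichever property is responsible.

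To check your own system, inspect the histograms: where positives merge with negatives, percent positive is sensitive to brightness. Where both positive populations are clearly separated from the negatives, the percentages are probably comparable, but brightness comparisons still need matched reporters.

The TurboGFP effect holds in 293T, B16 and mouse mesenchymal stem cells, with PEI or Metafectene Easy, on a FACScan with a 530/30 filter. Other GFP pairs, other optics, human mesenchymal stem cells, nucleofection and stable expression are untested, so assume neither equivalence nor the same gap there. By default, put the identical reporter insert into every vector before ranking them.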